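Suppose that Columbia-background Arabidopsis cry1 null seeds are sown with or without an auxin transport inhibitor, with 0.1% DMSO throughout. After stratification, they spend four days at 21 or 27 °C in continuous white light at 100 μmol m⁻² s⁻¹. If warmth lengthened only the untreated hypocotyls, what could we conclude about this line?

Solvent cannot explain the difference, since every plate contains the same amount. A subtler issue is that two cues, light and temperature, control one measurement, and restraint by one can conceal stimulation by the other. Wild type warmed from germination barely responds in this light, leaving an inhibitor almost nothing to block. It would need dimming to about 10, four cool days first, or short days.

That masking, however, depends on the photoreceptor CRY1, which these seedlings lack. Their hypocotyls should roughly double with warmth, giving ample room to detect inhibition. Keep the lighting and schedule, measure at least 30 seedlings per group in three biological replicates, and draw the ordinary conclusion that the compound blocks warm-induced elongation in this line.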